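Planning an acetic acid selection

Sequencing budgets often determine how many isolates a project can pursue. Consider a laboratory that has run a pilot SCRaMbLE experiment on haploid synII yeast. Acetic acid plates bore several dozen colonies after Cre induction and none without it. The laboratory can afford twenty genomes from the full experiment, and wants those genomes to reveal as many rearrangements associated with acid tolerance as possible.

The most valuable decision comes before plating: require each colony to carry an inherited mark of Cre activity. With acid selection alone, more than half the budget could go to unrearranged genomes, although this is a loosely supported guide. Induction favors cells that avoid recombination and its damage, and a clean uninduced plate does not count them.

A suitable marker has one promoter and start codon, followed by two opposed wild-type loxP sites enclosing convergent URA3 and LEU2, each without its own start codon. Inversion turns on LEU2, and these sites do not recombine with loxPsym. Follow switching and viability over time to choose an induction length. Then use leucine-free plates containing just enough acid to block the parent, and expect a small harvest.

The marker certifies only that Cre was active. Check a random sample by PCR across loxPsym sites, and reserve several genomes for PCR-negative isolates. If a fraction p is PCR-positive and a fraction q of sequenced negatives is rearranged, the overall estimate is p + (1 − p)q. State the sample sizes, because q will be imprecise.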